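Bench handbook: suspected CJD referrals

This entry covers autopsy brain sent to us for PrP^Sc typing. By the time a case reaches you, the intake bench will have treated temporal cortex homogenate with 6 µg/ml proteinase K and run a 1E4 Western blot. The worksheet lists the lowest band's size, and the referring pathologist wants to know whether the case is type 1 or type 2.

1. Record the intake result as "type undetermined." With 1E4, underdigested type 1 and protease-sensitive abnormal PrP can both mimic type 2 at 19 kDa. How often is unknown.
2. Repeat at 0, 5, 10, 25, 50 and 100 µg/ml (one hour, 37 °C), because only bands persisting above 25 count.
3. Read where type 1, type 2 and non-CJD controls behave correctly, since thresholds vary.
4. Report persistent 21 kDa as type 1, and persistent 19 kDa, confirmed with 3F4, as type 2. Leave vanished bands untyped.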